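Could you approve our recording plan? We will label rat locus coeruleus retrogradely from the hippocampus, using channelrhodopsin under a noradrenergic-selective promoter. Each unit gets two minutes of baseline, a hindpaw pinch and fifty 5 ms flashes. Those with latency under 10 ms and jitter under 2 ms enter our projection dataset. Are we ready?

Your limits dismiss units before any second test. Thresholds suited to strong signals tend to remove weak, real ones wholesale. In DNA microarrays, for example, raising the score cutoff loses true deletions simply because they span few probes.

Your latency and jitter largely measure photocurrent, which is modest after retrograde labelling. You could lose a third to a half of light-excited units and describe the projection from its strongest expressers. The indirect excitation you are guarding against seems unlikely, since these cells appear to inhibit untransduced neighbours.

So include units that need 0.1–1 s of light. Add ten to twenty 1 s pulses (about 20 mW, 15–20 s apart), and assign tags from a consistent increase over the preceding second, at p < 0.01, with matching waveforms. Report timing, but never withdraw a tag because of it. Not every lab finds the same, so check expression against dopamine β-hydroxylase staining and collision-test a few slow responders from the hippocampus.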